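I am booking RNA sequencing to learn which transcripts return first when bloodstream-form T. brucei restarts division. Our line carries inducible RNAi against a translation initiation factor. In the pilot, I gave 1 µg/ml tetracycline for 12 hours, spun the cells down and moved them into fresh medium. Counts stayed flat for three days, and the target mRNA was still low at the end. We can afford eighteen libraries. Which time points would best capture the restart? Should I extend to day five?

Settle the induction before choosing time points. Your dose may be hundreds of times what arrest requires, so residual tetracycline could be sustaining knockdown. You might spend all eighteen libraries on cells that were never released.

Switch to doxycycline at the lowest fully arresting dose, starting around 300 pg/ml. Although potent, it can wash out well enough at that level to allow recovery. Tetracycline needs roughly 2 ng/ml and may be less consistent. These figures rest on limited experience with VSG knockdown, so calibrate your own clone.

1. Using tetracycline-free serum, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with your current induction. Keep the lowest dose that matches its growth curve in every repeat.
2. Induce for 12 hours, wash in 20 ml of medium, and resuspend with selection drugs only.
3. Track counts and target mRNA for at least three days. A day's lag is unsurprising.
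4. Check that regrown cells arrest again with 1 µg/ml tetracycline, and clone at washout alongside uninduced controls. If few recover, early libraries will mostly describe cells that never restart.

Then spread six triplicate samples across uninduced, arrested and recovering stages.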